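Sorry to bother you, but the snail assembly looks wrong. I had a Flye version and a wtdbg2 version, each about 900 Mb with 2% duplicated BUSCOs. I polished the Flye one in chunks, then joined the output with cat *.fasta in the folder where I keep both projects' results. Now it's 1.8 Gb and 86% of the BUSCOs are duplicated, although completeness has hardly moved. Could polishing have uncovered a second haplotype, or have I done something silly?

Almost certainly the wildcard picked up a second whole assembly, which is an easy slip. Polishing wouldn't add 900 Mb, whereas two copies of the genome would give just this doubling with unchanged completeness. The extra is probably the wtdbg2 version, or else the unpolished Flye assembly or an earlier merged file.

Run grep -c '^>' *.fasta in that folder to see which counts add up to the combined file's, then look at its headers. Flye names normally look like contig_1 and wtdbg2 names like ctg1. Finding both confirms the mixture, while each Flye name appearing twice points to two Flye copies.

Copy only the polished chunks into a fresh directory and join them from an explicit list, writing the output elsewhere so a later wildcard can't catch it. Don't use purge_dups for this, as it could leave a patchwork of both assemblies.

Check with seqkit stats that you have about 900 Mb, and confirm that each original Flye contig appears once, which also catches missing chunks. If it's still doubled, look for overlapping chunks or outputs from two polishing rounds. BUSCO duplication should then return to about 2%, and you shouldn't need to repeat the polishing.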